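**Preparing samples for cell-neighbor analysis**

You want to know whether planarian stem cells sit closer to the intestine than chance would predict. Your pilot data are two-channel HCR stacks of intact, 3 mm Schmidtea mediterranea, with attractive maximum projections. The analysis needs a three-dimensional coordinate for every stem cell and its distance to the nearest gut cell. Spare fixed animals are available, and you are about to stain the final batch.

**Give the final batch 30 minutes in DEEP-Clear S1 at 37°C, between bleaching and hybridization.** Distances are computed only for detected cells. If those beside the gut are too faint to segment, stem cells will appear to avoid it, and a projection can hide the loss. S1 greatly strengthens cell fluorescence and evens out labeling at depth. The usual remedy, proteinase K, improves penetration with little brightening and is superfluous alongside S1. SDS does not help.

**Restain as follows.**

1. Take paraformaldehyde-fixed, reduced worms out of methanol, rehydrate them, and bleach in formamide/peroxide.
2. Apply S1 as above, then wash in SSCT (5× SSC containing 0.1% Triton X-100).
3. Allow 30 minutes for prehybridization and two hours with 10 nM probes, keeping both at 37°C.
4. Move to the bench, at about 23°C, for four half-hour changes of HCR wash buffer. Staying at 37°C would cost about two thirds of the signal.
5. Rinse with SSCT, equilibrate with amplification buffer, and amplify overnight at room temperature using 60 nM per hairpin.
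6. Wash for over an hour in SSCT. Follow with 4% paraformaldehyde and then 0.125 M glycine, ten minutes apiece, and another wash.
7. Mount in ProLong Glass so that drift does not distort coordinates. Keep samples out of Scale S4, which abolishes their signal.

**Validate before computing distances.** Open single planes beside the gut in both channels, and plot each cell's intensity against depth under fixed acquisition settings. Mark cells there by hand and compare them with the automated detections. Cooler washing is less selective, so confirm that the stem cell signal disappears in irradiated worms and in a no-probe sample. Evidence for S1 is limited to one laboratory and few transcripts, and better signal alone does not prove that every cell was found.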